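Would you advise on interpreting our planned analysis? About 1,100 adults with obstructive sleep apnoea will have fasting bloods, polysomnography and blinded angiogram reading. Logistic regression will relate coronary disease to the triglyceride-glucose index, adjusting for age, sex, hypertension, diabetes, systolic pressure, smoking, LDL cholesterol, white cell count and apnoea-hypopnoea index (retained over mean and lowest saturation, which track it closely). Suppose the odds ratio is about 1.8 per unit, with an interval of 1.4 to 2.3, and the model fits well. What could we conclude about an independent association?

The interval lies well clear of 1, the angiograms are read blind, and the model covers the main conventional risk factors. One might ask whether using the apnoea-hypopnoea index leaves confounding by hypoxia, which can affect both metabolism and the coronary arteries. For that to explain your result, the part of hypoxia not captured by event frequency would need to be strongly related to both the triglyceride-glucose index and coronary disease, after all your other adjustments. Since the saturation measures track event frequency closely in your patients, most of their information is already in the model. Substituting one should move the estimate only slightly, far short of erasing an odds ratio of 1.8.

You could conclude that, in adults with obstructive sleep apnoea undergoing angiography, a higher triglyceride-glucose index is associated with coronary disease independently of apnoea severity and the other factors you adjusted for. Each additional unit corresponds to about 80% higher odds, with the data compatible with an increase of 40% to 130%.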